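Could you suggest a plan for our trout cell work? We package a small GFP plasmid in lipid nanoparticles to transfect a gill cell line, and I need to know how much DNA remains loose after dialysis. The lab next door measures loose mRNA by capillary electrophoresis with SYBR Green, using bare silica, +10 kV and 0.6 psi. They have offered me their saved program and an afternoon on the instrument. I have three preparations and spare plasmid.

Take the afternoon, but change the program. With those mRNA settings, loose plasmid travels alongside the particles, which also stain. You could see one peak and wrongly conclude that everything was packaged.

1. Make the essential change first. Replace the NaOH rinse with one minute of dynamic neutral coating to suppress electroosmotic flow, and reverse the voltage to −10 kV. Keep 0.6 psi forward.
2. Run stained, intact samples in 25 mM Tris, pH 8.0, with 1:10,000 SYBR Green. Loose DNA should lead the particles by a clear margin.
3. Spike one preparation with your spare plasmid and look for proportional growth of the leading peak. Few formulations have been tried this way, so check recovery too.
4. For total DNA, treat separate aliquots with 10–50% propanol for ten minutes before staining. Use a level beyond which release stops rising.
5. Convert leading peak areas to concentrations with matrix-matched standards, allow for dilution, and divide loose by total.

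Avoid the software's area percentages, since packaged DNA fluoresces weakly and would be undercounted.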